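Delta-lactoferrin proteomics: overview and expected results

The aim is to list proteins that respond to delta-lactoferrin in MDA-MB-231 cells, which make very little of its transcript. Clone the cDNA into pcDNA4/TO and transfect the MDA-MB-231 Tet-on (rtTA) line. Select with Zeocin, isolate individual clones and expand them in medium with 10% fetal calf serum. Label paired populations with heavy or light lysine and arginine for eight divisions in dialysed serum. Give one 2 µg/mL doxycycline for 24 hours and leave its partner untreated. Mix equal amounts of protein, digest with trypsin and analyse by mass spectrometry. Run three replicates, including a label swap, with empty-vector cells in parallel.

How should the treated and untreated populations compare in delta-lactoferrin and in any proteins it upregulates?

The comparison depends on the construct being silent without doxycycline. The pcDNA4/TO vector was designed for T-REx cells, which make the Tet repressor, TetR. It carries a full-strength CMV promoter with two operators just downstream of the TATA box, and it is off only while TetR occupies them.

A Tet-on line supplies rtTA instead. This activator binds the operators when doxycycline is present and is meant to drive a minimal TRE promoter. Without doxycycline, nothing in these cells represses pcDNA4/TO. A leak of a few percent would still allow a useful comparison, but here expression should be essentially fully on from transfection onwards. Adding doxycycline recruits rtTA to the operators and might shift expression modestly in either direction, but it cannot provide the missing off state.

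Continuous expression also means that downstream proteins will have adjusted long before labelling ends. Because delta-lactoferrin can restrain growth, selection may favour weakly expressing or silenced clones. Neither the label swap nor the empty-vector cells restore the missing contrast.

Treated and untreated populations should therefore contain about the same amounts of delta-lactoferrin and its targets, giving ratios near 1:1. In expressing clones, both populations would be elevated relative to empty-vector cells, while doxycycline-dependent differences would largely reflect the drug itself. The remedy is to use a TRE vector such as pTRE-Tight in this line, or to use pcDNA4/TO in MDA-MB-231 cells expressing TetR from pcDNA6/TR. Low basal expression and strong induction should then be confirmed in tetracycline-free serum before labelling.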